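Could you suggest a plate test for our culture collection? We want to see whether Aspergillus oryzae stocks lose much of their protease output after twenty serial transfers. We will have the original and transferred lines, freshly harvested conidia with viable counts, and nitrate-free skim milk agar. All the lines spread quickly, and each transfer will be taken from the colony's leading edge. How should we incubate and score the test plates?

Poor spore survival is the first concern with collection stocks, but fresh conidia and viable counts will let you match the inocula.

The harder problem is that your treatment could change the boundary from which you measure. An effect seen only outside a growing object seems to shrink whenever the object grows faster, even if the effect itself is unchanged.

Transferring from the leading edge may favour quicker spreading, and A. oryzae can already hide cleared agar beneath new mycelium. You could report degeneration in a line that secretes as much as ever. Reading younger plates is no dependable escape, as they hold little enzyme.

Fortunately, chilling arrests this fungus while its protease keeps diffusing and slowly breaking down milk protein. Spot about 1,000 viable conidia on replicate plates of equal depth, with original and transferred lines in the same run. Give them three days at 30 °C, trace the margins, and follow with seven days at 4 °C in a closed box. Record colony and clearing diameters, and take half their difference as the halo width. Verify any large decline in culture supernatants before retiring a stock.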